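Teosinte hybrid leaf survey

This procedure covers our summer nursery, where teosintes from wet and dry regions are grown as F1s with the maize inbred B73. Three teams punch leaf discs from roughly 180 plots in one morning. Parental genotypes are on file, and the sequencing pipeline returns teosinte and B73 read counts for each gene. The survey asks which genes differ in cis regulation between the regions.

1. Pair each wet-region plot with an adjacent dry-region plot in randomised blocks, and punch both before moving on. B73 is an incomplete control, since alleles can answer differently to the changing morning. Ninety minutes can shift ratios at more genes than region does.

2. Write team, position, time and sequence number against every tube, because the analysis needs them.

3. Graph region against sequence number. If the regions occupy separate stretches, record the result as confounded and resample alternately. No covariate dependably repairs missing overlap.

4. Otherwise, run the precision-weighted model log2(teosinte/B73) = region + block + team + cubic of sequence within team. Each team gets its own curve because routes and speeds differ.

5. Give gene totals for both sequence and region, with regional effects before and after adjustment, so that readers can judge the harvest's influence. Sequence also tracks field position, so avoid assigning it a mechanism.

6. Inspect each sample's log ratios for symmetry about zero to catch counting faults. A confounded harvest can pass this check, so step 3 still applies.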